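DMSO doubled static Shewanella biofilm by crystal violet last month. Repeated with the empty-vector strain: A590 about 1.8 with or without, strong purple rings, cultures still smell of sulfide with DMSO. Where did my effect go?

My best bet is that it's hidden by those rings. DMSO mainly promotes attachment on the oxygen-poor bottom, while an empty vector can thicken the ring at the air interface, and solubilizing sums the two. If the bottom holds a tenth of the stain, tripling it raises the total only 20%. The smell fits dimethyl sulfide, so DMSO is probably still being reduced.

An A590 of 1.8 is also near the top of the linear range on many readers. If you still have the solubilized stain, dilute it 1:5 and 1:10 in the same solvent and reread. Check last month's raw values to see whether the untreated wells rose or the DMSO wells fell.

Vectors may not do this in every strain, so run the original strain and the vector strain with and without antibiotic, each with and without DMSO. Before solubilizing, photograph from the side and below. Darker bottoms with DMSO would suggest the effect survives.

For numbers, try dissolving just the bottom in 50 µL of 30% acetic acid for 15 minutes, covered and unshaken. Transfer it into 50 µL of solvent, then dissolve the ring in 250 µL and read 100 µL of each. Multiply blanked readings by dilution and extraction volume. This split is unvalidated, so check that the bottom clears, the ring stays intact and the fractions sum to parallel whole wells. Otherwise, quantify the bottom from images.

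If only the antibiotic wells lose the response, keep selection in the overnights and omit it from the assay, plating afterward to check plasmid retention. If the vector strain fails either way, try two fresh transformants, then a lower-copy vector or chromosomal insertion.

If the bottoms match too, the biofilm may have plateaued through a heavier inoculum, longer incubation or warmer room. Start at OD600 0.01 and stain separate plates at about 8, 16, 24 and 48 hours, looking for an early gap. Use fresh streaks, sterile blanks and an OD600 reading before staining.

If the original strain has stopped responding too, return to last month's medium, plate type and fill volume. Sealing the plates or using deeper cultures should make the cells more dependent on DMSO, but keep the lactate supply and sealing identical across conditions.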